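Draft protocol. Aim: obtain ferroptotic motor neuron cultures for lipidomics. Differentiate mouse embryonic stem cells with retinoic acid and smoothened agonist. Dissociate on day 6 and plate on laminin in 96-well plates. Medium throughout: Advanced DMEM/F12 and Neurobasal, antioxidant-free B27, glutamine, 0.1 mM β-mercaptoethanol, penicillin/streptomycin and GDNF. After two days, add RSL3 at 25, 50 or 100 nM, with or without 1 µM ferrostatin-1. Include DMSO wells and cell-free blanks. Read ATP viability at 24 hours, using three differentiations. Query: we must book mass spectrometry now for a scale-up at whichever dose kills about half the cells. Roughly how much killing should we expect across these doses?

RSL3 at 25 to 100 nM kills many sensitive cell lines, and motor neurons have oxidizable membranes and depend on GPX4. Antioxidant-free B27 removes the obvious obstacle, vitamin E. Ferrostatin rescue will help distinguish ferroptosis from other causes of ATP loss, so the readout is reasonable.

Those familiar potencies, however, mostly come from media without an added reducing thiol, whereas this medium keeps 0.1 mM β-mercaptoethanol throughout. Direct destruction of RSL3 is conceivable, but its chloroacetamide should react slowly with so little thiol at neutral pH. The larger concern is that β-mercaptoethanol converts cystine into forms that enter cells independently of the cystine/glutamate antiporter, increasing their cysteine supply.

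That is best known for blocking erastin, and RSL3 might seem exempt because it acts downstream. Yet low doses probably leave some GPX4 active, and abundant glutathione supports that remainder. Cysteine also feeds the production of persulfides, which can trap lipid radicals without GPX4. Both effects would push the lethal dose upward, and a series spanning only fourfold leaves little room for such a shift, though results on whether β-mercaptoethanol protects against RSL3 differ between labs.

The expectation is therefore weak killing, quite possibly well short of half even at 100 nM. Confidence is moderate, with the direction of the effect more secure than its size, so percentages for each dose cannot be justified. Omit β-mercaptoethanol from plating onward and run one pilot from about 10 nM to 3 µM, with the planned vehicle and ferrostatin wells. Book the mass spectrometry for a date after that pilot, leaving the scale-up dose open until then.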